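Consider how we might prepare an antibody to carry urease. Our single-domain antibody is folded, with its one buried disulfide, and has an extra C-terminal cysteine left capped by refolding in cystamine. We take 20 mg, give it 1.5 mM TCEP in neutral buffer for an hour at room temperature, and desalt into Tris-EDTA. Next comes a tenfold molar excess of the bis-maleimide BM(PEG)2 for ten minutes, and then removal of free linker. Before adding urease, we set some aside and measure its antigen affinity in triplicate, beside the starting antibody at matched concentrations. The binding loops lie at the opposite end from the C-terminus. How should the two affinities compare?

Let's put amounts on the board. At roughly 15 kDa, 20 mg is about 1.3 µmol, and each millilitre of 1.5 mM TCEP supplies 1.5 µmol, so a few millilitres will uncap the cysteine. Could we also open the internal disulfide? To shift affinity twofold we would have to inactivate about half the protein. The exposed cap reacts within minutes, whereas the buried bond generally requires unfolding, so an hour at room temperature should largely spare it. Desalting then removes TCEP and released cysteamine before they can consume linker.

Next we ask whether the linker makes dimers that bind more tightly through avidity. Each thiol initially sees twenty maleimide groups on free linker, against an average of about half a group on already modified antibody. With good mixing, that puts roughly 5% of the protein into dimers, enough for a slight slow tail in dissociation but little overall shift. Thiol addition takes seconds to minutes, while reaction with lysines is far slower near neutral pH, so the loops should remain unmodified.

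We have added about 300 Da at the end farthest from the binding site. We should therefore find essentially the same affinity for the activated and starting antibodies, within assay error.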